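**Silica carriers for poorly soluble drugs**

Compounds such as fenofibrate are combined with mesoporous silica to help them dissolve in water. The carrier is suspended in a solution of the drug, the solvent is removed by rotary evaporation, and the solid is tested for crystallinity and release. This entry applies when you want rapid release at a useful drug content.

Evaporate at the solvent's atmospheric boiling point, and save vacuum for final drying.

1. Confirm heat stability, because fragile drugs need a lower-boiling solvent.
2. Boil, vented, until no liquid is visible. Routine 40 °C vacuum evaporation can leave crystals and slow release, probably because saturation precedes adsorption.
3. Remove leftover solvent below 10 mbar for 30 minutes, and verify dryness.
4. Raise temperature before cutting the loading, since it can outweigh even solvent choice.
5. Compare dissolution of hot and cool batches for other drugs, because the evidence covers only fenofibrate on one silica.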